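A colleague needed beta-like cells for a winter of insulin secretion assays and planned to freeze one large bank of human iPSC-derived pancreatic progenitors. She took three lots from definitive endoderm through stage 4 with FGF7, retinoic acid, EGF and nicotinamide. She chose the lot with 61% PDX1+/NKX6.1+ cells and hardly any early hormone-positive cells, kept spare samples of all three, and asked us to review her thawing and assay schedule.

The schedule assumes that the chosen lot will become endocrine, which her stain cannot establish. Her media lacked a BMP inhibitor, so the double-positive cells may themselves carry an intestinal program and yield almost no C-peptide. Having few early hormone-positive cells offers no protection.

Before banking, she should stain each lot for PDX1, NKX6.1 and CDX2 together, with definitive endoderm as the negative control. She should divide the triple-positive count by the whole PDX1+/NKX6.1+ count and prefer lots rich in CDX2-negative progenitors. Overall CDX2 would mislead her, since good lots can contain it in NKX6.1-negative cells. No cutoff is validated, so a pilot induction read by C-peptide/NKX6.1 must settle the choice.

If every lot shows heavy overlap, she should try 50 ng/mL Noggin throughout stages 2–4, checking that progenitor numbers hold. Evidence for this remedy is limited, so she should induce it beside her original recipe. A cleaner stain is insufficient: brief early LDN193189 also lowers CDX2 without improving endocrine yield. The assays can be booked once a lot has made beta-like cells.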